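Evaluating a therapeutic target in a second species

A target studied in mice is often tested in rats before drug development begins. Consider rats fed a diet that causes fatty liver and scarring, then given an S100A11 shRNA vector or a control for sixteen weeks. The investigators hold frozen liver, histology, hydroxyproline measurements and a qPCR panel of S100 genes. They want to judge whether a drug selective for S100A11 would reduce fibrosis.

A knockdown is a poor guide to a selective drug if it removes a second protein. In mouse liver, extended S100A11 silencing can partly deplete S100A10 protein, even though transcript assays and short cell experiments look clean. The evidence is confined to one mouse model, so the same coupling must be tested in rats and cannot be assumed.

Both proteins are blotted in the livers used for qPCR, with antibodies that distinguish the rat paralogs. Relative abundance is each animal's loading-normalized signal divided by the control mean. A fall in S100A10 protein alone points to post-transcriptional loss. A fall in its mRNA as well suggests cross-targeting or transcriptional regulation.

In mice with fatty liver, S100A10 loss limits scarring and encourages tumors. The vector could thus overstate a drug's antifibrotic value and understate its antitumor value. The effect on steatosis is disputed among laboratories. When depletion is found, a matched S100A10-only knockdown establishes that direction in the rats, while S100A10 restoration and a second shRNA test which benefits belong to S100A11.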